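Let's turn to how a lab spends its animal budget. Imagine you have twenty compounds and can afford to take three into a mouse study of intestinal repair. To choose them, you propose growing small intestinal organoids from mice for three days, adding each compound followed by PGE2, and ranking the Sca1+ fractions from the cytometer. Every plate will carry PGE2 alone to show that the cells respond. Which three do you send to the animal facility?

You can't choose yet, because that ranking could bury a real enhancer. Melatonin boosts PGE2's induction of Sca1+ cells if you pretreat on Day 1, and it doesn't on Day 3. PGE2 itself works both times, so your plates would look perfectly sound. We don't know which of your twenty behave similarly. So pretreat on Day 1, carry 500 µM melatonin as a reference, and match every control for age. Then rank by how far each combination exceeds its two separate effects added together, and pick your three from that list.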